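What looks like a property of a cell may be a reaction to how it was just handled. BeHAPe cells, used in electrical recording, blister after pipetting or transfer into fresh medium, probably owing to an accidental mutation, and electrodes then seal poorly. Gentler dispersal in medium from an earlier culture helps. A routine that suits other cells can thus spoil a sensitive type before observation starts.

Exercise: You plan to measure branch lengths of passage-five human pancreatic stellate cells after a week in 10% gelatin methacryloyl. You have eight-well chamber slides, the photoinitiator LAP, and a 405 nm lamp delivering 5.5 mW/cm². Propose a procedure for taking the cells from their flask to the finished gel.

Solution: Look for a routine step that acts on the cells as well as doing its intended job. Pipetting disperses BeHAPe cells but also shears them. Here, illuminated LAP sets the gel but also exposes its occupants to radicals. Injury would shorten or abolish branches, and the round cells might be labelled quiescent.

Stellate cells can indeed die at LAP and light doses generally thought safe, probably because of those radicals. Being gentler only goes so far, since the gel must set, and adding antioxidant to the mixture can hinder setting. The answer is to supply it in advance.

Incubate the cells for two hours at 37 °C with 5 mM N-acetylcysteine, from a stock adjusted to pH 7. Do not assume that more is better, as 25 mM protects less well. Wash three times with PBS, detach, and resuspend at one million cells per mL in gel mixture containing 0.1 mg/mL LAP. Illuminate for 120 seconds. Networks should form by day 7, but some cells will still die, so stain for viability and measure only the living.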